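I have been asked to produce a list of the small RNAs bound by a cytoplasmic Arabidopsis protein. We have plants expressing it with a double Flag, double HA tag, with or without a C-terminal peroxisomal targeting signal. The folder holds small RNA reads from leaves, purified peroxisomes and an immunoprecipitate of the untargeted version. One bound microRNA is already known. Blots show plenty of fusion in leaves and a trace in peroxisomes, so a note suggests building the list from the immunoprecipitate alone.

The HA-containing tag is what catches my eye. A protein tagged this way can ferry RNA into peroxisomes efficiently while leaving hardly any detectable protein there, even for an antibody against the protein itself. The band reflects what survives and stays, so dropping the peroxisomal reads on that basis could cost me real partners. Tag-promoted degradation or export is only a possibility, and the observations are few. I need to test this fusion myself.

1. I will confirm that the signal sits at the extreme C-terminus and that the lines otherwise match. If we have an antibody against the protein, I will request an untagged version for comparison.

2. I will check that the organelles were purified in parallel from about 20 grams of fresh, unfrozen leaves per sample, with RNA and protein recovered from each preparation.

3. I will let the known microRNA decide whether import occurred. Across biological replicates, it must appear in peroxisomes only from the targeted line. Both lines must contain it in leaf RNA and show comparable recovery of hydroxypyruvate reductase.

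4. I will blot fusion and marker separately, choose a larger peroxisomal load for the fusion from a loading series, and record the difference. If cargo arrives, a weak band will not disqualify the reads. If both are undetectable, import is unproven and I will ask whether the C-terminus is buried.

5. Once import is supported, I will list the RNAs whose presence in peroxisomes depends on targeting and compare them with the immunoprecipitate. Those found only in peroxisomes stay as candidates, since cargo probably accumulates over time and remains enclosed after release.

6. I will use immunoblots or mass spectrometry to check that other RNA-binding proteins did not bring them in.

My list will make no claim about affinity, and it may miss RNAs that do not survive inside the organelle.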